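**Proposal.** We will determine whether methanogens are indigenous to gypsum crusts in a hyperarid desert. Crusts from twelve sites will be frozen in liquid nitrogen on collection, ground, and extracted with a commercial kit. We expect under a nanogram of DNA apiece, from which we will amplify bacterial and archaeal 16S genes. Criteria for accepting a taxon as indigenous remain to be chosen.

**Review.** Growth during transport is the usual objection, but immediate freezing disposes of it.

The harder task is detecting foreign material across distantly related groups. Methods modelled on familiar references tend to return a reassuring answer when they meet something different. In one cattle mycoplasma, primers based on the reference strain miss a divergent gene copy, so isolates can read as drug-susceptible while carrying a mutation linked to low susceptibility. Should the authors adopt a published contaminant list, it would be their reference strain, and archaeal contaminants the unread copy. The error would favour their own hypothesis.

Methanogens are among the archaea known from extraction blanks, and such lists miss them because their sources concentrated on bacteria. At these yields, neither passing a list nor finding a suitable chemical niche would suffice. Please budget for field, grinder, extraction and no-template controls, sequenced with both primer sets regardless of visible product. Define a probable resident as an exact variant that recurs in crusts and is absent from controls, and corroborate key methanogens by independent extraction.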